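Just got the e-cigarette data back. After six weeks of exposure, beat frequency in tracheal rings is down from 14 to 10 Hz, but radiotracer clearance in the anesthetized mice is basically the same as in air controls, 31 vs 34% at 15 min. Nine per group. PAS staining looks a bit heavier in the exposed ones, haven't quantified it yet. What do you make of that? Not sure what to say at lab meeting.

I'd report slower beating with no detectable change in clearance. Those findings are compatible, since transport also depends on mucus, ciliary coordination and airflow. I'd consider three explanations, in this order.

1. The assay may be missing a deficit. Even quiet breathing can push tracer toward the mouth and mask weak cilia, though this may not hold in every setup or for partial slowing. Anesthesia also suppresses clearance, and a single time point is sensitive to where the tracer landed. Calculate the confidence interval on the difference. A decline proportional to beat frequency would give about 24% clearance, so see whether you can exclude that.
2. Ciliary transport may really be preserved. Healthy airways have some reserve, and modest extra secretion could help carry tracer. Quantify the PAS blind, at matched airway levels, before suggesting this.
3. The slowing may be larger in rings, which lack normal neural input and can accumulate mucus. Check that temperature, washing and time since the last exposure were matched.

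Before the meeting, plot individual animals and any earlier scan frames. Next cohort, check for masking by depositing tracer and imaging some mice from each group immediately after anesthetic overdose, at 37°C. Cilia keep beating, so controls should still clear, and a deficit appearing only then implicates breathing. Also measure bead velocity and beat frequency in the same opened tracheas at 37°C. Slow beads would point toward an insensitive tracer assay, while normal speeds would support preserved transport.

For the slide, I'd say, "Six weeks of exposure reduced ex vivo beat frequency by about 30%. Clearance at 15 minutes was similar in breathing mice, although a ciliary transport deficit remains possible. Mucin quantification is pending."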